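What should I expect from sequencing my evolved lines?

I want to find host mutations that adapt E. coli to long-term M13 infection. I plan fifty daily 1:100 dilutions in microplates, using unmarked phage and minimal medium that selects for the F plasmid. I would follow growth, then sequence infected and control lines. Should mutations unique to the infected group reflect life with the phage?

Add about 1% uninfected ancestor at every transfer, including in controls. With dilution alone, M13 can disappear from most lines despite plasmid selection, so you could be sequencing bacteria that spent weeks without it. Growth won't warn you, because hosts get faster by themselves.

The addition maintains the phage, but brings horizontal transmission and a steady inflow of ancestral alleles, which your analysis must allow for. Regularly freeze all lines and spot their filtrates on the ancestor, following blanks with phage PCR. Draw your candidate mutations only from lines that stayed phage-positive.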